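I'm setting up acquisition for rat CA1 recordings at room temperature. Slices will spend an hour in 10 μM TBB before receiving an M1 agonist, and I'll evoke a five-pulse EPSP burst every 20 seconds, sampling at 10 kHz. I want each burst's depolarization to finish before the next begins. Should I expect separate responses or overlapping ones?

You're combining a blocker with a waveform that several processes shape, so it may change more than its intended pathway predicts. Indeed, CK2 inhibitors such as TBB can slow EPSP decay even with SK channels blocked. After normalization, this can masquerade as abolition of the M1 effect while SK inhibition continues. Results vary by lab, so a claim of CK2 dependence would need checking on apamin-sensitive current.

But that mistake requires assigning the slowing to a pathway, and you only need the voltage to return in time. Even a prolonged time constant of around 150 ms lets the EPSP subside within about a second. Doubling that would still leave most of your interval empty.

Expect separate responses whether or not TBB slows decay in your hands, as your ordinary traces should confirm. Keep the 20-second interval and record as planned.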